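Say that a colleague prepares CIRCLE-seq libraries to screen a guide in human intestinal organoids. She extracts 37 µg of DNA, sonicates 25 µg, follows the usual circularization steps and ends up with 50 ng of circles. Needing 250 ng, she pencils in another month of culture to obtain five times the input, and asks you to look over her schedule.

Her schedule treats recovery as fixed, but a different fragmentation workflow can raise it greatly. Enzymatic fragmentation with KAPA HyperPlus can deliver 250 ng of circles from about 3.5 µg, and her remaining 12 µg is enough to find out whether organoid DNA does as well. She should fragment 3.5 µg with the kit to around 300 bp, make circles and measure them. At 250 ng or more, she can proceed. Below that, she should inspect fragment size and ligation, then divide 250 ng by the fraction recovered to set her input. She should do this before expanding the cultures.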